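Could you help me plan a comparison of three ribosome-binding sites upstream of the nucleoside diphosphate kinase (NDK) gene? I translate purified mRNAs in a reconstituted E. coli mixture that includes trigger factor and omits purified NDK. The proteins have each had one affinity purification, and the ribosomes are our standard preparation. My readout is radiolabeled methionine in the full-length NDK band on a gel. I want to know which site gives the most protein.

Keep your present mixture and compare the labeled bands directly. Host NDK, which can cling to trigger factor through repurification, matters when a reaction must depend on new NDK to turn CDP into CTP. In that case you would omit the chaperone and clean the other components. You are measuring incorporated label, and carried-over enzyme is unlabeled, so cleaning would only risk lowering your yield.

Run equal mRNA amounts in replicate from one master mix, include a no-mRNA lane, and rank the bands while synthesis and detector response are both linear.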